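**When an antibody shows nothing in nuclear puncta**

An antibody can stain a protein well elsewhere in the cell and still miss it in nuclear puncta. In chicken cells overexpressing truncated, GFP-tagged p32/C1QBP, a polyclonal anti-p32 antibody stains the fusion in the cytoplasm, in cytoplasmic clumps and in the nucleoplasm, yet misses nuclear puncta that are visible by GFP. This rests on qualitative imaging with one antibody and protocol, but it means that good staining elsewhere does not justify reporting a protein as absent from puncta.

The cause is unknown. The antibody might be unable to reach or recognise its target there, or the puncta might be artefacts of the fusion that lack the epitopes. Whether endogenous p32, which stains only in mitochondria, also enters puncta remains open.

**What to do**

Test the antibody you are relying on. Staining another punctum component or a tag shows only that a different antibody works there.

1. Express a fluorescent fusion of your target that keeps the epitopes and reaches the nucleus. This may require removing a targeting signal. Full-length p32 is expected to enter mitochondria, and N-terminal GFP on residues 76–278 of chicken p32 is a workable way to get nuclear puncta.
2. Stain these cells with the same antibody and protocol as your experiment, using a secondary distinguishable from your fluorescent proteins. If another protein defines your puncta, include cells co-expressing it.
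3. Confirm that the antibody detects the fusion's diffuse or cytoplasmic pools.
4. Locate the puncta by the fusion's own fluorescence, and see whether the antibody signal is also enriched there.

Puncta containing an overexpressed fusion test detectability. They prove neither endogenous recruitment nor binding to a partner.

**Where it applies**

The p32 failure occurs with the fusion expressed alone, after 4% paraformaldehyde and 0.1% Triton X-100, using an antibody raised against the human protein. Nuclear puncta are not all unstainable: anti-V5 stains those formed by a tagged p32 partner, though these may be different structures. Whether the failure extends to endogenous proteins, other antibodies or other fixatives isn't established, so run the check whenever your conclusion depends on unstained puncta.

**The decision**

- If the antibody tracks the fusion in your puncta, report negative endogenous staining as "no detectable enrichment".
- If the fusion never enters those puncta, the antibody remains unvalidated there.
- If the antibody misses fluorescent puncta, report endogenous recruitment as undetermined. First try another antibody, fixation or permeabilisation and repeat the check, or tag the endogenous gene. None of these is an established fix.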